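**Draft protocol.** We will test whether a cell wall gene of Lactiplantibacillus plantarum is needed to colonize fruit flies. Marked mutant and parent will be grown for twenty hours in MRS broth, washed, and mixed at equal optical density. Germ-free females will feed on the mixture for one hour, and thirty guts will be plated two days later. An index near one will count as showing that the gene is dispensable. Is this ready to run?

**Comments.** The conclusion is general, but it rests on material prepared in just one way. Organisms bring their recent circumstances into an assay, however carefully the assay is controlled. Wheat leaves given an identical freezing test predict plant survival better after weeks of frost than when freshly hardened, possibly because their membranes have changed.

Your equivalent of the sampling season is the twenty-hour harvest, which should yield stationary cells. Envelope mutants can look normal at that stage, and in mice such an inoculum can hide most of a colonization defect. Whether this extends to a Gram-positive species in flies is unknown, but you risk dismissing a gene that matters. Test both growth phases before using the word "dispensable":

1. Image both strains in MRS during exponential and stationary growth, comparing length, width and branching.
2. Add an exponential mixture, harvested according to each strain's growth curve.
3. Set equal doses by viable counts, and keep washing and feeding identical.
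4. Divide each fly's mutant-to-parent ratio by that of its inoculum, and compare the logs between mixtures.
5. Report each index with its phase, and infer a minor role only if both are near one.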